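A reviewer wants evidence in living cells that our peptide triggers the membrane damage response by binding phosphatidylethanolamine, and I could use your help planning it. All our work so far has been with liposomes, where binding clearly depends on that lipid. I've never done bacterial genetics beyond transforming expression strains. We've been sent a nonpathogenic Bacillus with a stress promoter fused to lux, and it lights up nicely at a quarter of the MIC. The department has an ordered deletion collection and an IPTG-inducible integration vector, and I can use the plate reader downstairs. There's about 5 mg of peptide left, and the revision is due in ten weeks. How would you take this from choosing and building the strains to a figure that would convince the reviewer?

I'd show that the response disappears without phosphatidylethanolamine (PE) and returns when you restore it. Assuming this is B. subtilis, deleting pssA or psd gives viable cells lacking PE. Lead with pssA, since psd mutants accumulate phosphatidylserine.

- In weeks 1 to 3, transform the reporter strain with genomic DNA from each mutant using natural competence, and confirm by PCR. Check marker compatibility first, and borrow a Bacillus colleague's protocol.
- In weeks 3 to 5, integrate inducible pssA, with a ribosome binding site, at a locus that the reporter doesn't occupy. Confirm PE loss and restoration by TLC with ninhydrin. If rescue fails, suspect reduced downstream psd expression and complement with the whole operon.
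- In weeks 6 to 8, measure MICs, then read lux and OD every five minutes for two hours across eight twofold doses plus zero, with three biological replicates. Use identical absolute concentrations for all strains. In 100 µl wells, 2 mg should suffice if the MIC is around 10 µg/ml or lower.

Include a full dose series of a PE-independent inducer, such as bacitracin for a liaI reporter. Altering lipid metabolism can dampen reporters generally despite normal growth. This varies between systems, so check that the mutants respond as strongly as the parent. Compare raw plateaus, then scale each curve to its own range and fit the half-maximal dose (EC50).

The figure should show the TLC, dose responses for parent, mutants and rescue with and without IPTG, and that control. A higher EC50 for your peptide alone also counts, but similarly lowered plateaus for both inducers are inconclusive. A peptide-specific change establishes PE dependence in cells, while your liposomes supply the binding evidence.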